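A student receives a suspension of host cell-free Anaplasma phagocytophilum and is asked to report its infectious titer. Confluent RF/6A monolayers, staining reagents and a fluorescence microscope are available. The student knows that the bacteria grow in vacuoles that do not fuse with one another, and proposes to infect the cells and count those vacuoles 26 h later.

**Question 1. Why would this proposal give the wrong titer?**

One vacuole equals one infectious unit only while none has emptied. From about 18 h onward, vacuoles release their contents at different times, and the freed bacteria establish small vacuoles nearby. A 26 h count therefore misses many founders and includes some descendants. The net result is an underestimate, roughly fourfold, which is too approximate to serve as a correction.

**Question 2. What should the student do, and which step is decisive?**

The student should use the suspension at once, since infectivity falls by about half within an hour in warm medium. Genome counts by qPCR do not reflect this decline. At time zero, duplicate twofold dilutions go onto the monolayers, followed by a 3 min spin at 1,000 × g and a 1 h incubation. After two washes in warm buffer, the cells are kept in antibiotic-free medium at 37°C under 5% CO₂.

The decisive step comes at **16 h, when every well receives chloramphenicol at 105 µM (34 µg/ml)**. Vacuoles are large enough to score by then, and without new bacterial protein they cannot empty. The drug stays until 24–26 h, when the cells are fixed for 10 min with ice-cold methanol.

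Using wells with under 50 vacuoles per 40× field, the student counts those labeled for both DAPI and the surface protein P44 in four fields per dilution.

Infectious units/ml = average per field × (well area ÷ field area) × fold dilution ÷ ml inoculated.

**Question 3. How can the student tell whether it worked?**

Doubling the dilution should halve the count. Companion wells fixed in paraformaldehyde and stained for vimentin should show full, perinuclear vacuoles lacking the late marker APH_0032. Emptied APH_0032-positive vacuoles at the cell surface, or patches of single-bacterium vacuoles, point to a delayed or failed arrest.

Evidence for the timing covers a single strain in RF/6A cells. With another strain or host, the student should first detect the start of release by moving supernatant onto fresh cells every hour, then set the drug addition about two hours sooner.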